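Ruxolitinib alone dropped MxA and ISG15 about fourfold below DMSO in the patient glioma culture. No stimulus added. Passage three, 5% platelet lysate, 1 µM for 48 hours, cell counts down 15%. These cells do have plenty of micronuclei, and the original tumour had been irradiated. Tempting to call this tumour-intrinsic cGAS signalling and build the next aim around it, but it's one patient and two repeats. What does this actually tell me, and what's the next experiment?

It tells you that these cells probably have ongoing JAK-dependent interferon signalling, but not what drives it. I'd suspect the platelet lysate first, since it can itself induce IFN-beta and MxA in glioblastoma cells. Ruxolitinib blocks JAK1/2 downstream of the receptors, so any interferon source would give this result. A 15% drop in cell number is unlikely to explain a fourfold change in normalised expression.

Micronuclei make cGAS plausible, but many gliomas silence STING. At passage three, residual macrophages could contribute. Mycoplasma is worth excluding too.

I'd first split the culture into current medium, 10% FBS and serum-free neural stem cell medium, adding FBS plus heparin if you use heparin. Less lysate or another lot may still stimulate. Allow two or three passages, though how quickly activation fades is uncertain, then add ruxolitinib or DMSO for 48 hours at matched density. Measure MX1, ISG15 and IFNB1 by qPCR, normalising everything to the FBS DMSO wells, blot for cGAS and STING, and stain for CD45. Put fresh complete medium on an interferon-responsive line with a low baseline as well. If the signal follows the lysate, the medium is your likely source, especially if those cells respond too.

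If it persists without lysate, knock out cGAS and STING in lysate-free medium with two guides each, letting cells recover alongside non-targeting controls. Loss of the signature, ideally with loss of cGAMP after cGAS knockout, would support your idea. If it survives, try MAVS.

I'd build the aim once that holds in two or three more patients' cultures, ideally never grown in lysate. Freeze early-passage vials now.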